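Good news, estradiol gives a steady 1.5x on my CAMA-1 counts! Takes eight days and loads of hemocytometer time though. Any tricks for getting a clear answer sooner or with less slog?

Nice, a steady 1.5x is plenty to work with. I'd switch to 96-well plates with a sulforhodamine B (SRB) endpoint, which removes the counting and copes well with clumps. Try 1,000 and 3,000 cells per well, six wells per condition, with PBS in the outer wells. Fix in cold 10% TCA for an hour, wash, stain with 0.4% SRB for 30 minutes, rinse with 1% acetic acid, dry, dissolve in 10 mM Tris base and read at 510 nm. Fixed, dried plates keep, so you can stain them in batches.

To save days too, try replacing all the medium daily with fresh estradiol or vehicle medium. In ordinary serum, secreted factors can build up and blunt the response, especially in denser wells, and re-dosing doesn't remove them. The gain varies, so check against your current schedule that it's worth the pipetting.

Depending on what you need, there are good alternatives:

- For a faster proliferation answer, give a one to two hour EdU pulse after 24 to 48 hours of estradiol, since S-phase entry changes well before cell number.
- To confirm only that the receptor responds, run GREB1 qPCR at 24 hours.
- For true counts, image Hoechst-stained nuclei and count them automatically.

If you aren't already doing so, you can also deprive the cells for three days in phenol red-free medium with charcoal-stripped serum, which often widens the gap. Run the new method once alongside your counts, with plates fixed on days four, six and eight, and adopt the earliest day that separates reliably.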